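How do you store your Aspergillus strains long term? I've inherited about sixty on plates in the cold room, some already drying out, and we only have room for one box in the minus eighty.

I'd freeze conidia in glycerol at minus eighty. Sixty strains fit in one 81-place box at one tube each, and they'll keep for many years.

- Subculture the driest plates first, on medium with the right supplements. If one looks dead, wet it with sterile liquid medium and spread the washings, since conidia often outlast the agar.
- Streak to single colonies, check the markers, and grow until well sporulated, usually three to five days. Use 37°C for A. nidulans unless the strain is temperature sensitive.
- Harvest in sterile 0.02% Tween 80 and freeze about 1 ml of dense suspension in 20% final glycerol in screw-cap cryovials. Handle one strain at a time, in a biosafety cabinet for pathogenic or unidentified species.
- To revive, scrape the frozen surface onto a plate without thawing the tube.

Keep a backup on silica gel, which needs no freezer space. Suspend conidia in sterile 5% skimmed milk, add a few drops to chilled, heat-sterilised, indicator-free silica, dry for about a week, and store tightly sealed at 4°C. Strains that sporulate poorly are better frozen as mycelial plugs in glycerol.

Hold on to the old plates until every stock has grown back, and copy down everything written on them before they go.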